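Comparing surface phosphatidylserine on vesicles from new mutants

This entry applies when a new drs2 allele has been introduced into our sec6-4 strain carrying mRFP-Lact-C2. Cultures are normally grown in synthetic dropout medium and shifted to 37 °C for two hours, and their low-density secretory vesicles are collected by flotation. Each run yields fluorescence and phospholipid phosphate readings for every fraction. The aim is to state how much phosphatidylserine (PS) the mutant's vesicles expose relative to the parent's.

1. Include sec6-4 cho1Δ with the same probe in every run. It makes no PS, yet its vesicles fluoresce. A simple mutant/parent ratio counts that background as PS and understates any loss.

2. Grow all three strains in one medium containing 1 mM ethanolamine, which cho1Δ needs. Background depends on the medium and may reach about two-thirds of the parental signal in synthetic medium. That figure is poorly established, so always measure it. Rich medium gives less background and is preferable if the strains survive the shift in it.

3. Calculate fluorescence per phospholipid around the lipid peak. Check that the peak contains Pma1 and requires the shift, since this identifies the vesicles.

4. Report (mutant − cho1Δ) / (parent − cho1Δ). This step matters most, because at a background of two-thirds, a raw drop of 20% means a loss of about 60%. It assumes a shared background and a linear response.

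5. Repeat with independent preparations and test against both controls, because subtraction enlarges uncertainty. A mutant matching cho1Δ has no detectable exposed PS. Overlapping controls make the run uninformative.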